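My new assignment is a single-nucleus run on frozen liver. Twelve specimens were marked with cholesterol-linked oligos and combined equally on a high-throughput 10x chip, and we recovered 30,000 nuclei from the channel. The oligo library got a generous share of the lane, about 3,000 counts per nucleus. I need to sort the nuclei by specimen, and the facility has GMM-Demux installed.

At this depth GMM-Demux, like HTODemux, may mistake single nuclei for doublets, and further reads can worsen that. We are far above the roughly 100 counts that clean libraries need, so I will use demux_tags.

This chip gives 0.4% doublets per 1,000 recovered, or 12%. Eleven twelfths should span specimens, so I expect 11% called. The effect is unconfirmed in nuclei, so I will compare both callers on downsampled reads.

I must also watch for missed doublets, a risk with hashSolo or loosened hashedDrops, and excess unassigned nuclei, a risk with default hashedDrops.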